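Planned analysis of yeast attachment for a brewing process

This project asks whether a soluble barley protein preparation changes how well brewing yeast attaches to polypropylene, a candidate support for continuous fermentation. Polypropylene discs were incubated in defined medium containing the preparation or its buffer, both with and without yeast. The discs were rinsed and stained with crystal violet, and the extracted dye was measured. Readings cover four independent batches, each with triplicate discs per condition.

We will blank all yeast discs against yeast-free discs in medium with buffer, and report the protein-only discs separately. Added protein can leave more stain on a sterile surface than it contributes in a culture. Deducting its sterile reading could therefore suggest that the preparation repels yeast when it does nothing. Whether this occurs with yeast on polypropylene is unknown, so we will first graph all four raw conditions and verify that untreated yeast stains clearly above the blank.

After averaging triplicates, we will calculate two quantities per batch. D is yeast with protein minus yeast with buffer, and I is sterile protein minus sterile buffer. D will be tested across batches. Provided that cultures retain between none and all of I, the attachment effect falls between D − I and D, apart from sampling error.

Protein-only discs that clearly outstain treated yeast discs will rule out an additive background, but paler ones will not confirm it. We will interpret a clearly negative D as reduced attachment and a D near zero as no detectable staining change. An increase smaller than I will require microscopy of the discs.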